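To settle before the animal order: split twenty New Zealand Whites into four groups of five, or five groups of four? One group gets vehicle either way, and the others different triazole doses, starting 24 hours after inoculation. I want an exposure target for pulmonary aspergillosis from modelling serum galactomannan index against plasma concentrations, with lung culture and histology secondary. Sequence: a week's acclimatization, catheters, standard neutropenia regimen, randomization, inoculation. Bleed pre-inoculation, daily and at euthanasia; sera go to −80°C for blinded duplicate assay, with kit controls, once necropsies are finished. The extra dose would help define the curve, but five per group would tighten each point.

Because the model will use each rabbit's own concentrations and galactomannan course, precision at any single dose matters less than covering the range from little effect to nearly full effect. Four active doses do that better than three. An early death hurts more in a group of four, but daily bleeds preserve some information from that animal, and the fit borrows strength across groups.

What could leave either design without a usable curve? Storage at −80°C is unlikely to, and blinded duplicates with kit controls cover reader bias and plate failure. Those controls, however, cannot show that the signal in a rabbit's serum comes from its lung infection.

Could these animals be positive before they receive any Aspergillus? Plant-based feed, hay and bedding can carry galactomannan or cross-reacting fungal material, and cytotoxic injury to the gut may let more into the blood. Some antibiotics and fluids used to support neutropenic animals can also contribute. I cannot say that these rabbits will be affected, but any such background would not respond to a triazole, and could flatten the curve or shift the target.

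The pre-inoculation bleed would reveal this, but it stays frozen until all twenty animals are dead. Subtracting it afterwards is a poor rescue, since the background may vary from day to day and the index is nonlinear at high values. Culture and histology would survive, but would not restore the primary endpoint. The weakness is therefore in the timing of the assay, and the acclimatization week offers room to correct it.

Order for five groups of four, with doses spread widely, and test baseline galactomannan while you can still act. Assay sera during acclimatization, before placing catheters, and run the pre-inoculation samples promptly once the regimen has begun. If they are negative, proceed as planned. If they are positive on arrival, change the suspect feed or bedding and retest, replacing persistently positive animals. If they turn positive on the regimen, hold inoculation until the source is removed and the index has fallen.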